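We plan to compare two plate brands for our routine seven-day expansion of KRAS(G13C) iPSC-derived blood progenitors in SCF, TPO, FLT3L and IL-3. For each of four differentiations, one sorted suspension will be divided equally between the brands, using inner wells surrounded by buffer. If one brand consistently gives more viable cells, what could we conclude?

Edge evaporation comes to mind first, but your layout covers it. Ranking cultures in a single medium can also mislead when their needs differ, much as standard plates understate the fertility of a fungal mutant that probably needs different aeration from its parent.

Against wild type, your mutants can survive and cycle better in SCF plus FLT3L but yield less with IL-3, however much BCL-xL the survivors contain. Not every lab agrees, so anyone comparing genotypes should verify that.

Your two arms, though, come from the same suspension. There is no second genotype for the cytokines to favour. Keep your cocktail and compare counts pairwise by differentiation. A consistent difference would mean that one brand is better for your routine expansion.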